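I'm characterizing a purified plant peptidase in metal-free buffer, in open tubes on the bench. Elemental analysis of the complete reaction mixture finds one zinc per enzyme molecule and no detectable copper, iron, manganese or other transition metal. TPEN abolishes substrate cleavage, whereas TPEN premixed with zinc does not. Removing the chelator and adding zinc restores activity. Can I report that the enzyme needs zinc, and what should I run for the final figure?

Yes, you can. Zinc rescue becomes ambiguous when an oxygenated sample contains copper, because TPEN traps Cu(I) as Cu(II) and zinc loading prevents that too. Your complete mixture contains zinc and no detectable copper, so there is no competing explanation for a copper-selective chelator to test.

Go ahead with the usual figure. Show untreated enzyme, TPEN-treated enzyme, the zinc-loaded TPEN control, and a zinc titration of the stripped enzyme, using independent preparations. Include the elemental analysis, and report the activity as zinc-dependent.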